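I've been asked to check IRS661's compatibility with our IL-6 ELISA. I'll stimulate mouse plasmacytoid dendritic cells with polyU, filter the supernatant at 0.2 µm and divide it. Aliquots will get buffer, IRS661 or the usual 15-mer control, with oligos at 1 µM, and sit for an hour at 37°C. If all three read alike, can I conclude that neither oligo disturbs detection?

I'm relying on a nominally inactive comparator, and those can move a baseline by producing the thing being measured. This one can make mouse pDCs secrete IL-6 and IFN-α, and add to polyU-driven IL-6 while agonist-driven IFN-α looks untouched. In a culture, that would flatter IRS661, and I'd want an equimolar scramble checked in both directions on both cytokines, with and without agonist.

But secretion takes living cells, and my filter removes them before either oligo arrives. No new IL-6 can appear. Closely matching readings within the standard curve would therefore mean no detectable interference at this concentration. I'll use the 15-mer as planned.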